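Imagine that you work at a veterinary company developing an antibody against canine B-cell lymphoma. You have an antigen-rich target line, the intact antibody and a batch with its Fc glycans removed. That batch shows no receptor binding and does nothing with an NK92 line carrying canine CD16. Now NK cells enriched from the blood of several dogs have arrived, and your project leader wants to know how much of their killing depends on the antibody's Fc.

Give the deglycosylated batch a full dilution series, matching the intact antibody dose for dose in every dog, and judge both against effectors plus targets with no antibody.

Why spend those wells on something you could just call zero? Because primary cells can be far more sensitive than a cell line. With human cells and trastuzumab, you should expect deglycosylation to push the curve some 200-fold rightward yet leave about two-fifths of the lysis at a microgram per milliliter. Subtract that as background and you discard real killing. We cannot assume those numbers hold in dogs, which is why you measure.

So pilot tenfold steps from 0.0001 to 1,000 ng/ml, checking that the intact antibody shows both plateaus. Take sample minus spontaneous release, divide by maximum minus spontaneous, and multiply by 100. Subtract the antibody-free lysis, fit four-parameter logistic curves, and compare within each dog. If the weak curve keeps climbing, report its top-dose lysis and how much more antibody it needs for equal killing. Then check its purity, and use CD16 blockade or F(ab')2 fragments to test whether that killing needs the Fc.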